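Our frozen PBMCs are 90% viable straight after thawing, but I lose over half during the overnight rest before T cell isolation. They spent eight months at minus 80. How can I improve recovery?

The likeliest cause is the eight months at minus 80. Cells stored that way can exclude dye at thaw but die by apoptosis overnight. You can't reverse that, so isolate the T cells straight after thawing, or after a one to two hour rest, and thaw twice what you need. If they must rest overnight, do it after isolation with 5 ng/ml IL-7, provided your assay tolerates it.

Clumping is the next suspect. Thaw quickly at 37°C, dilute gradually into 10 ml of warm medium with 10% serum, and spin at 300 g for ten minutes. Treat with DNase I at 100 µg/ml for 15 minutes, then wash. Rest at about 2 million per ml in loosely capped polypropylene tubes, since monocytes stick to culture plastic and inflate the apparent loss.

To tell these apart, count CD3 cells and stain with annexin V at thaw and next morning. Many annexin-positive T cells indicate freezing or storage damage, stringy clumps indicate DNA, and stable T cell numbers mean you're mostly losing cells you didn't need.

Move future vials to liquid nitrogen within a few days of freezing. If the survivors from this batch respond poorly to CD3/CD28, use fresh cells for functional work.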